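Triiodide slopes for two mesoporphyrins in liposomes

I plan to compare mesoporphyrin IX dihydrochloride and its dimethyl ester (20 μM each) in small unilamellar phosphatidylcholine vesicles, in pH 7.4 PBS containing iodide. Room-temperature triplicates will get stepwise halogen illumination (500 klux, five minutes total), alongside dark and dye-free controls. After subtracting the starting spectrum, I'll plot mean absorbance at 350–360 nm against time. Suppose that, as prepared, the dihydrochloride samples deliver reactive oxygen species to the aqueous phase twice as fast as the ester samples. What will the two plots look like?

I'm counting triiodide, so I need to know whether anything changes its yield or absorbance differently in the two samples. The dihydrochloride brings only 40 μM acid, which PBS easily absorbs. Iodide can quench excited porphyrins, and the two dyes may aggregate or sit in the bilayer differently, but those effects are already included in the stated twofold delivery rate.

The lamp could also bleach the dye. That matters because the Soret band's shoulder extends into 350–360 nm, so bleaching would both slow production and make the starting spectrum an oversubtraction. Dark and dye-free controls wouldn't reveal it. Roughly, losing a tenth of the dye would remove several hundredths of an absorbance unit, whereas just 20 μM triiodide adds about 0.5. Each porphyrin can turn over many times before being destroyed, halogen light is relatively weak in the Soret region, and iodide scavenges some of the damaging oxidant. Erasing a twofold difference would take heavy, selective bleaching early in the run. I'd expect modest late curvature at most, and the porphyrin's visible bands in the same spectra will show any loss.

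Then there are the vesicles. Phosphatidylcholine can bind triiodide and shift its spectrum somewhat, and any unsaturated chains can consume some iodine. With the same lipid and iodide concentrations in both samples, these should scale both signals similarly. They would affect an absolute yield much more than this ratio. Steady vesicle scattering disappears in the subtraction.

I therefore expect two plots that start at zero and rise approximately linearly, with the dihydrochloride's initial slope about twice the ester's, while the controls stay nearly flat. I'd compare the early slopes, since the faster sample may bend first as oxygen or dye is depleted or its absorbance becomes too high to read accurately.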